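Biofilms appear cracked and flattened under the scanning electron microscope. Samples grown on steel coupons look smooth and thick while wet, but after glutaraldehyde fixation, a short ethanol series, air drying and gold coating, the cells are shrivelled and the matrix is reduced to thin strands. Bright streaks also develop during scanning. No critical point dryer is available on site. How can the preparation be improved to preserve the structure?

Air drying is the likeliest cause of the collapse, made worse by incomplete dehydration. Hexamethyldisilazane (HMDS) is the usual substitute for critical point drying. The streaks are probably charging, which needs better grounding.

- Fix in 2.5% glutaraldehyde in 0.1 M cacodylate overnight at 4 °C. Adding 0.15% alcian blue helps retain matrix.
- Rinse and, if available, postfix in 1% osmium tetroxide for an hour to improve rigidity and conductivity.
- Dehydrate through 30, 50, 70, 80, 90 and 95% ethanol, then three changes of absolute ethanol, for ten minutes each. Never let the surface dry.
- Transfer through 1:1 ethanol and HMDS, then two changes of pure HMDS, for ten minutes each. Drain and dry overnight. Handle fixatives, cacodylate and HMDS in a fume hood.
- Connect bare steel to the stub with silver paint, coat with 10 to 15 nm of gold while rotating, and image at 2 to 5 kV with a low beam current.

Process an air-dried coupon alongside for comparison. Expect plumper cells and fewer cracks, but some stringy matrix will remain because it is mostly water and shrinks even with critical point drying. For true thickness, use confocal microscopy on a wet coupon, or send samples for cryo-SEM if the hydrated matrix is the main interest.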